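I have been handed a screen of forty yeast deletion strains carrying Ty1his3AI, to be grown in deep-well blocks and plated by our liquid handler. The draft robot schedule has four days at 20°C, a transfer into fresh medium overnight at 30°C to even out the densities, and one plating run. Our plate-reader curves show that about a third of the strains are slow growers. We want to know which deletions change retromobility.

Above all, I must plate each strain straight from mid-exponential growth, after the same number of doublings. Four days would put the fast growers into early stationary phase, where apparent rates can be around sixfold lower, while slow strains might still be growing. My hit list could end up reflecting growth speed.

The overnight transfer has to go too. Growth at 30°C suppresses new events, but the existing His+ fraction shrinks as the cells double. My revised schedule is as follows.

1. I will raise starters at 30°C, seed independent wells at about 5,000 cells/mL, take initial viable counts, and move the blocks to 20°C.
2. From pilot curves in these same blocks, I will pick a density at which every strain is clearly exponential, perhaps 10⁷ cells/mL.
3. Doublings are g = log2(final viable density / initial viable density), so that target means about eleven. I will group strains into robot runs using time = lag + g × doubling time.
4. Measured density will trigger each run, with immediate plating on histidine-free and rich agar. If wells yield too few events, I will use larger volumes and keep the same endpoint.
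5. I will divide dilution-corrected His+ counts by viable counts and report fluctuation estimates as apparent rates, alongside phase and g.

Should robot access force a regrowth, I will measure frequency before (f0) and after (f1). Retention per doubling is w = (f1/f0)^(1/g), and similar regrowths should give about f0 × w^g. Here g counts regrowth doublings and must come from colony-forming units, since many stationary cells never restart. Until that is calibrated, I will plate one, three and ten times the cell number that f0 suggests.

A fitness cost of Ty1 activity is the likely but unproven cause, and the loss may vary among strains. For each hit, I will confirm matched doublings, retest at a second density, and compare w with wild type.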